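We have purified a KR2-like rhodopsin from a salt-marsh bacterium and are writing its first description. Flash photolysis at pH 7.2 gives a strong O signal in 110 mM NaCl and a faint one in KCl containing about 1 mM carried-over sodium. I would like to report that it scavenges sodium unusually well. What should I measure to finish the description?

Crediting the remainder to sodium is customary, but it assumes potassium is inert, and KR2 itself pumps potassium weakly. Compare 1 mM sodium plus potassium against 1 mM sodium plus non-transported N-methyl-D-glucamine, matching pH and ionic strength to your high-sodium sample. Assign any extra O to potassium, then titrate potassium at fixed sodium. Confirm transport by voltage clamp, because O can change independently of pumping and its absence does not establish proton transport. Even for KR2, laboratories report mixed results, so check your homologue directly before claiming high sodium affinity.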